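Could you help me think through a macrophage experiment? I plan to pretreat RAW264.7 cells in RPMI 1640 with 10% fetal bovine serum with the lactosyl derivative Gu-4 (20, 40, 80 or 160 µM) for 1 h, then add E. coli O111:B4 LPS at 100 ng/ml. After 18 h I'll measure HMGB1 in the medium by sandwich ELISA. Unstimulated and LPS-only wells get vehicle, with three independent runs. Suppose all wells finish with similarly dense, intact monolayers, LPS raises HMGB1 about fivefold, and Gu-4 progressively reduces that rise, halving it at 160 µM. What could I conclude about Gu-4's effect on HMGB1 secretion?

Let's start with the two ways HMGB1 can reach the medium: living macrophages export it after activation, and dying ones spill it. The ELISA counts both, so we need to ask whether death or cell number could produce our curve.

If we call the unstimulated level 1, LPS takes us to 5, and 160 µM Gu-4 brings us back to 3. To explain that simply by having fewer secreting cells, we would need to lose roughly 40 to 50% of them. That would be obvious, and our monolayers are similarly dense. If Gu-4 were rupturing cells, we would expect more HMGB1 as the dose rose, which is the opposite of what we see.

Could LPS instead be causing leakage that Gu-4 prevents? Cells hold a lot of HMGB1, so a little lysis can contribute without leaving gaps. But leakage would have to supply at least half the LPS response and then fall steadily with dose, all without a visible difference between wells. LPS at 100 ng/ml for 18 h is a standard, largely sublethal stimulus for HMGB1 export in these cells, so that is the less likely reading. Measuring LDH in the same supernatants would put a number on it.

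We might also wonder about bovine HMGB1 in the serum. Every well gets the same amount, so it could raise the baseline and compress the fold change, but it cannot create a Gu-4 dose response.

So we can conclude that Gu-4 inhibits LPS-induced HMGB1 release in a concentration-dependent way, by about half at 160 µM, and that reduced secretion is the most reasonable explanation. Because we add Gu-4 first, we cannot yet say whether it acts on LPS recognition, downstream signalling or the export step itself.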